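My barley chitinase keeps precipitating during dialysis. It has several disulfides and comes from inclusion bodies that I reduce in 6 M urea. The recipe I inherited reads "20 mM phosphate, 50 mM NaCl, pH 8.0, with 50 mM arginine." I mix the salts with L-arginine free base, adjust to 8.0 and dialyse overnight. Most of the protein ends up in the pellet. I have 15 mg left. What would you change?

Try leaving out the final acid. Free-base arginine pushes this buffer to about pH 10–10.5, and the recipe's 8.0 may describe only the phosphate. The alkalinity you are neutralising could be helping to keep the chitinase soluble.

Set the phosphate and salt to pH 8.0 first, add 8.71 g/L arginine, and record the cold pH without altering it. Take two portions down to pH 9 and pH 8 with HCl.

Using only a few milligrams, dilute gradually on ice through 4, 2.5 and 1.75 M urea. Add half a volume of urea-free buffer containing 0.2 M arginine, ending at 0.5 mg/mL protein or less. Give each buffer its own bag and cold bath for 16 hours, then 6–12 hours after a change.

Spin the samples and assay them at one pH. Commit the remainder to whichever yields the most total activity.

The support for this is a qualitative observation on one enzyme, so your comparison matters. Use fresh urea, limit the time in alkali, and skip this if your chitinase is alkali-sensitive or its isoelectric point is near 10.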